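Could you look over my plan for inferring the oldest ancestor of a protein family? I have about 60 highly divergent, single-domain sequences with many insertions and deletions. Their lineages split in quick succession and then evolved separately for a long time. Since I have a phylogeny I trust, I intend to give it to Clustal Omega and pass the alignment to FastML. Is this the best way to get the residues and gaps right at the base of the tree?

I would change the aligner. In simulated families that are divergent, indel-rich and star-like, giving Clustal Omega or PAGAN the true tree worsens ancestors near the root while improving almost all the others. The same tree helps PRANK throughout, but MAFFT L-INS-i and E-INS-i recover the deepest ancestors best. The ranking is untested on real proteins, so take it as your starting assumption.

Use L-INS-i, since your proteins have one domain, and leave the alignment unedited. Give that alignment and your phylogeny to FastML, choosing marginal reconstruction, maximum-likelihood indels and a nongap probability cut-off of 0.50. Even then, expect roughly a fifth of near-root positions to be wrong.

If you also want a Clustal Omega version of this ancestor, withhold your tree during alignment. That avoids the loss near the root at the cost of accuracy at other nodes. A PRANK version should have the tree supplied. For the sequence you report, align with L-INS-i and bring in your phylogeny at the FastML step.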